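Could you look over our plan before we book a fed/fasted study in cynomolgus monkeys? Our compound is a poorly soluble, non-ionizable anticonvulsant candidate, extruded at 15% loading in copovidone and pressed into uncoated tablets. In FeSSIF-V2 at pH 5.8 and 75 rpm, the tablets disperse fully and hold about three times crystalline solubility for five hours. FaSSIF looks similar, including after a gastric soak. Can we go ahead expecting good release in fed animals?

A hasty warning that these tablets will stall in the fed monkey's acidic intestine would blame them for a property of a different polymer.

That warning belongs to enteric carriers, particularly HPMCAS-HF. Such a dispersion can release well at pH 5.8 yet barely dissolve at 5.0–5.5, which lies within the fed monkey's reported range. Drug can then crystallize in the wet matrix, making exposure lower and much later. Those formulations need testing from pH 5.0 to 6.0 and examination of their residues.

Your carrier is copovidone, which is neutral and dissolves throughout that range. Your drug does not ionize either, so the standard medium is a reasonable guide.

Proceed as planned. Divide each dissolved concentration by the crystalline solubility in the same medium, and report that supersaturation lasts under both fed and fasted conditions. Then run the crossover with a crystalline reference, comparing AUC, Cmax and Tmax. A meal may still change absorption through bile and slower gastric emptying, and the animal data will show by how much.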